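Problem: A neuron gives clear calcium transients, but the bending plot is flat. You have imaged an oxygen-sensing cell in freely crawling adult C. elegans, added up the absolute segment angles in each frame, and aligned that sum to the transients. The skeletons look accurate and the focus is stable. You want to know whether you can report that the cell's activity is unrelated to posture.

Remedy: Split the posture before reporting a null. Undulation and turning usually change in opposite directions, which can conceal both in the sum. Checking bend side or phase may not expose them either.

Obtain the two leading principal components, e₁ and e₂, from wild-type postures spanning travel and turns. For each signed angle vector θ, calculate u = (θ·e₁)e₁ + (θ·e₂)e₂. Replot your peak-aligned averages using undulation, Σ|uᵢ|, and turning, Σ|θᵢ − uᵢ|, with reversals and pauses excluded. Opposing deflections indicate a shift in the kind of bending, although both curves may prove flat.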